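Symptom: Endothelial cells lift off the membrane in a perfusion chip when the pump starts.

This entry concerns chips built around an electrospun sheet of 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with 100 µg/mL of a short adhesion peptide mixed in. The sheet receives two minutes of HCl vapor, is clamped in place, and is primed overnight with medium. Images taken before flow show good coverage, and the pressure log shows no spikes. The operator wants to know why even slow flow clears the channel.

Likely cause: Priming has extracted the peptide. Acid vapor makes the fibers water-stable without securing what is blended into them. Static images conceal the loss because most cells cling weakly even to bare PVA.

Remedy: Start with a new sheet, and give it strong base before any rinsing or priming.

1. Cure promptly after spinning and store dry under vacuum.
2. Outside the chip, place the dry sheet straight into 1 M NaOH for 12 hours at room temperature. Wear gloves and goggles, as this is corrosive.
3. Rinse in changes of medium until the pH holds at the fresh value.
4. Mount, expose to UV for 12 hours, and condition in medium for 6 hours at 37 °C.

Verification: Seed offcuts beside peptide-free pieces given the same base treatment. After a few hours, shake at 50 rpm for 10 minutes and count attached and floating cells.

Limits: Retention over weeks is unproven, so follow a fluorescent peptide under your own flow conditions. Do not assume that whole proteins, alkali-sensitive peptides or polyester supports will survive the bath.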